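A haze of one amyloid peptide surrounds a solid core of another in some Alzheimer's model mouse sections treated with paraformaldehyde and formic acid. With Bouin's fixative, the plaques look compact. Possibly paraformaldehyde holds them too weakly, although the core peptide looks similar either way.

In sea urchin embryos, routine fixation removes the thin projections carrying most of the signalling protein Ephrin, yet the cell bodies still stain well. In both preparations, a feature that withstands treatment lends credibility to an image in which something else has changed.

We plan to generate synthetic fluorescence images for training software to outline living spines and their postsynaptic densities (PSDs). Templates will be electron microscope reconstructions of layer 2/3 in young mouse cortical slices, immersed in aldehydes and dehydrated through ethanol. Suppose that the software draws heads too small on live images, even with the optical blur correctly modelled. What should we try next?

Processed shapes are standing in for living ones, and chemical preservation can act unequally on soft and firm material. The PSD resembles the plaque core or embryonic cell body: it comes through looking right. The watery head can meanwhile lose about 18% of its diameter, so the software may be learning undersized heads. Enlarging entire templates to compensate would make PSD areas about 50% too big.

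The plaques and embryos call for different fixatives, but a shrunken head can be rescaled. Shrinkage is not found by every laboratory, so verify it before retraining.

1. Divide fresh slices from the same animals between the chemical protocol and high-pressure freezing with freeze-substitution.
2. Compare head areas and PSD lengths separately, in about 300 random profiles per condition.
3. Give each structure its own factor, provisionally ×1.22 for head diameter (×1.81 for volume) and ×1 for PSDs. Do not extend the head factor to necks.
4. Retrain once corrected head sizes match the frozen distribution from smallest to largest.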